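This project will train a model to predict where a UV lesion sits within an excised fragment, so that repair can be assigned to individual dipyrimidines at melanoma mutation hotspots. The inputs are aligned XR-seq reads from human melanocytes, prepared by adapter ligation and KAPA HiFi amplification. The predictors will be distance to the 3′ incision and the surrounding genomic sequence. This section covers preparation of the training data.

Some XR-seq reads end short of the incision, because unligated fragments can amplify by mispriming on adapter-like insert bases that trimming then removes. A model would learn both the shortened distances and the false downstream motif. Before training, we will therefore measure, by read length and respecting strand, how often the next three genomic bases equal the adapter's first three. Chance is the product of their background frequencies. If matches exceed chance, especially among short reads, we will exclude matching reads of all lengths, along with matching background sites. No ends will be extended.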